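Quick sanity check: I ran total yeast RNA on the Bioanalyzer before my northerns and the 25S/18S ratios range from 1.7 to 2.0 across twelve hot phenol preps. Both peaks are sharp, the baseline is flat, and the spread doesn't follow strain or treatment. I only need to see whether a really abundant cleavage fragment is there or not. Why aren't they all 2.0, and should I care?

No, you needn't care. Ratios of 1.7 to 2.0 with sharp peaks and a flat baseline mean good RNA, so go ahead with the northerns.

The figure of 2.0 is only a rule of thumb. Yeast 25S and 18S are about 3,400 and 1,800 nucleotides long, so equal numbers of each give a mass ratio near 1.9, right within your range. Small differences in extraction, residual folding and where the software draws the peak boundaries easily account for the scatter. Degradation worth worrying about would show up as a shrinking 25S peak with a raised baseline between and below the peaks, and you have neither that nor any trend with strain or treatment.

Load equal amounts, with 5 to 10 µg per lane being plenty for an abundant fragment. Use formaldehyde agarose if it is more than about 500 nucleotides long, or a 6 to 8% polyacrylamide urea gel if it is smaller. Stain the membrane with methylene blue to check transfer, or reprobe for SCR1 as a loading control.

Choose a probe that lies within the fragment so that it also picks up the full-length RNA, and include a known positive sample if you have one. That way, a lane with no fragment is a convincing negative.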